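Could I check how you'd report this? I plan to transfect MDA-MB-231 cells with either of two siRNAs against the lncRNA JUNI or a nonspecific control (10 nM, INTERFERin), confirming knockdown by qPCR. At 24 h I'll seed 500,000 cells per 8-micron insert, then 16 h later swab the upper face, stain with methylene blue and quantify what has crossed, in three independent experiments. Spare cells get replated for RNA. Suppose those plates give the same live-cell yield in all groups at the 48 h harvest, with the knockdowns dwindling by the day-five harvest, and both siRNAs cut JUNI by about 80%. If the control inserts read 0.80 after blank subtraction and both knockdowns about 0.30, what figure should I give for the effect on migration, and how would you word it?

I'd report roughly a 60% reduction in transwell migration. Dividing 0.30 by 0.80 puts the knockdowns at about 38% of control, which is a drop of about 62%.

The dwindling by day five makes me ask whether you'd just be staining fewer surviving cells. For that to explain the result, you would have to lose more than half the knockdown cells while they were on the inserts. But you seed equal numbers at 24 h and stop at 40 h, and the same transfected cells still give equal live yields at 48 h. The loss comes after the assay has finished, so there is nothing to correct for. Two siRNAs giving the same knockdown and the same effect also make an off-target explanation unlikely.

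I'd normalise each siRNA to the control within each experiment, then show the two separately as mean and SD, with the three experiments as your n. The wording could be:

"Silencing JUNI with either of two siRNAs (about 80% knockdown) reduced transwell migration of MDA-MB-231 cells by approximately 60% relative to a nonspecific control, measured 24–40 h after transfection (three independent experiments). Live-cell yield in parallel cultures was unchanged at 48 h."

The day-five decline deserves its own sentence, as a later effect on growth or survival.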